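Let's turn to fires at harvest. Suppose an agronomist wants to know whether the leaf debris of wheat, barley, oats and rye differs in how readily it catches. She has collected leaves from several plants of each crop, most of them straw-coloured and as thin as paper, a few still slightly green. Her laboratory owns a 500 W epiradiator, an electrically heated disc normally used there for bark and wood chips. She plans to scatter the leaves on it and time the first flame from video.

What catches a fire scientist's eye is that the leaves are as thin as paper. A wood chip takes a while to warm up. These leaves may be alight the moment they touch the disc, and then all four crops look the same. Would a better camera help, or a hundred more samples? Probably not, because ignition is happening during the scattering itself.

So she has to slow the heating. She sets a 2-mm wire mesh about a centimetre above the disc, and the leaves go there. She checks the vacant mesh with a thermocouple, looking for 370 to 400 degrees Celsius, with air moving steadily upwards at 0.1 metres per second. For grass leaves, that buys about one to four seconds.

She snips the leaves into two-centimetre pieces and weighs out 0.2 grams, enough to flame without building a tall pile.

Now, those numbers have a narrow basis, and her crops may behave differently, so she rehearses. Does the driest, thinnest sample wait many frames, clearly longer than placing it takes? If not, the mesh goes higher. Does the dampest, thickest one flame? If it just smoulders, the mesh goes lower. Then she fixes it in place and works out replication from the rehearsal's variance.

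She films at 25 frames a second and counts from placement to first flame. Every plant is tested twice: once fresh, after no more than 48 hours sealed, and once after at least 48 hours at 70 degrees. The mass lost on drying, divided by dry mass, is the moisture content. The fresh delay less the dry delay shows what that water contributed. Otherwise, the safest-looking crop might simply be the least ripe.

Finally, she makes sure her times haven't collected at the limit of her timing, and she borrows published figures only for matching position, temperature and ignition source. And remember what she has measured. Finding that crops differ doesn't put all four in order, and how long or fiercely a standing crop burns is a question for whole-plant burns.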